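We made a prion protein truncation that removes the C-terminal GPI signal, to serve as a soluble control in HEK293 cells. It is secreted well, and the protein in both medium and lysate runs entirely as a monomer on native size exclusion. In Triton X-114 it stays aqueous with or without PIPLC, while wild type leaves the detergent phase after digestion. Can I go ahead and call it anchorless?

Your protein is entirely monomeric, which makes its aqueous partitioning straightforward to read. Prion mutants can look falsely anchorless when they aggregate, probably because the lipid gets buried. Those samples need 3 M guanidine before the first separation, with the denaturant removed before PIPLC. You have no aggregates to conceal a lipid, so that treatment is unnecessary. The result fits the deleted signal, and wild type shows that both separation and enzyme worked. Present equal proportions of both phases beside wild type, and use the construct as your anchorless control.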